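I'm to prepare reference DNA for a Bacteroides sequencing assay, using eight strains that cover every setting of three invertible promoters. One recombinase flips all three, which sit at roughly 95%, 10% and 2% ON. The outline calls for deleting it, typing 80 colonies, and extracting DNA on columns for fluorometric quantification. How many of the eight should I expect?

This amounts to stopping a biased shuffle and hoping for every arrangement. Stopping doesn't redistribute anything, and arrangements that need several unlikely states become vanishingly scarce.

Assuming independence, ON/OFF/OFF accounts for 84% of my cells, and its opposite for one in 10,000. I might get three or four types from unrelated clones, and only one from siblings. Half my standards or more would probably be missing.

Better to keep one deletant and give it back the recombinase on a replicating shuttle plasmid, which can lift the native bias, perhaps through stronger expression. The evidence is narrow, so I'll grow under selection and check that PCR shows both orientations well represented at all three sites. Then I'll passage several cultures without antibiotic and type the cured clones, sizing the screen as ln(0.05)/ln(1 − p), where p is the rarest combination's frequency estimated by qPCR.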